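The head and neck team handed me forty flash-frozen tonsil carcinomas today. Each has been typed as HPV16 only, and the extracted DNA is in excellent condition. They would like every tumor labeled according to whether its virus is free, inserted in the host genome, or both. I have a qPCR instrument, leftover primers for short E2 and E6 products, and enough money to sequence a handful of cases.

I should tile the virus from E1 to the end of L1 with five 1–2 kb amplicons. The leftover E2 primers would notice a break only within their own small product, and I have no reason to expect these tumors to break there. Adding another short site would still leave most of the genome unwatched.

I'll order probe assays for E1, E2, E4/E5, L2 and L1, plus an equally long E6/E7 denominator. Each gets its own wells, standard curve and efficiency test, with extra extension time. The weakest tile relative to E6/E7 sets the label: under 0.1 is integrated, 0.1–0.9 is mixed, and anything higher is presumed episomal.

Those boundaries come from cervical material, so I can't assume they transfer to tonsils. I'll check the upper one with replicated intact controls and spend the sequencing money on seeing whether junctions match the low tiles. Deleted episomes could fool me in one direction, and whole tandem inserts in the other.

I also need copies per cell, estimated as twice E6/E7 over a single-copy human gene. Beyond roughly forty, negatives get a warning that episomes may be hiding integrants.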